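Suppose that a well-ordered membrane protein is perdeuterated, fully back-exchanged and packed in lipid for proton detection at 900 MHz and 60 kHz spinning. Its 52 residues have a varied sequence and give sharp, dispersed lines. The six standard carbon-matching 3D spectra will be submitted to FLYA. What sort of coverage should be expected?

This procedure sorts measurements by a shared marker and then orders them by resemblance. Such sorting becomes uncertain when many items have the same marker and several plausible partners. Near 280 residues, overlapping amides and similar carbon shifts are the probable reason that automation may assign only a quarter of a protein, and an extra 4D or nitrogen-linking pair is advisable.

That difficulty requires crowding, however. Here about fifty amides are spread across the spectrum, and each link has few candidates, which CA, CB and CO together can usually distinguish.

Expect most of the ordered residues to be assigned. Record the usual six spectra, run FLYA, and check its stretches against the data as normal.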